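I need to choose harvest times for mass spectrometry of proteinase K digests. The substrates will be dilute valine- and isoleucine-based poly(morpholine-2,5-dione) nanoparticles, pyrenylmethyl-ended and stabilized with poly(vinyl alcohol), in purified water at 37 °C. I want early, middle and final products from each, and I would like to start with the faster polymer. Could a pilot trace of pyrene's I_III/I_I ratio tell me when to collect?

I should expect a climb from about 0.6, then a peak and partial retreat, so waiting for the textbook drop would mistime everything. First I'll check direction with base-hydrolysed samples and blanks alongside dynamic light scattering, since neither polymer's base response is established. The peak cannot supply my "final" sample, because roughly a third of the count rate survives there. If only treated samples rise and lose counts, I'll call the earlier-peaking polymer faster and harvest before, at and well after each peak, checking completion separately. Otherwise, scattering will set my schedule.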